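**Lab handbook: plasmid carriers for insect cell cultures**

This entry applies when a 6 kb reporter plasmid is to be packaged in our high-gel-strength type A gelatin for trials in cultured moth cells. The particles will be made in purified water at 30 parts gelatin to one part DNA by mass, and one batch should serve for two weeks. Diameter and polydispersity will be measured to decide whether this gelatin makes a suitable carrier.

A rushed batch could get the gelatin rejected for a fault in its handling. With porcine 228 Bloom gelatin at 100:1 in water, adding plasmid at 55 °C makes particles over twice as large, and much less uniform, than adding it at 37 °C or room temperature. Whether this carries over to our grade at 30:1 is unsettled, so we cool first, which costs only time.

1. Dissolve the gelatin at 3 mg/mL in purified water at 55 °C. The heat gets the powder fully into solution.

2. **Bring the solution down to 37 °C before any DNA touches it.** This is the step most easily skipped. Go by the temperature of the liquid, which lags behind that of the bath.

3. Add an equal volume of 100 µg/mL plasmid in water, also at 37 °C. This gives 30:1. Measure carefully, because particles aggregate near charge neutrality, which lies around 50:1 for the 228 Bloom material.

4. Vortex at maximum speed for 1 minute to distribute the components evenly.

5. Size a sample by dynamic light scattering. The benchmark for this recipe is a little under 200 nm. If the particles are much larger, mix triplicates at 23, 37 and 55 °C, hold them for equal times at 25 °C, and measure again. Adopt the temperature with the smallest, most uniform particles.

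6. Give the assembled particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, chilling rapidly each time. At this stage, heat stabilizes them without a chemical crosslinker.

7. Coat with protamine and refrigerate in water at 4 °C. Cycled, coated 30:1 particles of the porcine reference gelatin keep their size for three weeks, whereas uncycled ones grow within days. Draw both weeks' doses from this cycled stock.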